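To find where transcription starts, you can withhold one nucleotide, let the polymerase halt, and measure the RNA. But the halt can leak. An RNA that began farther along then reaches the length you predicted for an earlier start, and you record initiation that may never have happened.

Pharmacologists sorting plasma by size find a fatty oligonucleotide drug travelling with albumin. Take albumin away and the peak can stay put, possibly because other proteins of that size bind the drug. In both fields, one measurement fits several candidates, and the familiar one gets the credit.

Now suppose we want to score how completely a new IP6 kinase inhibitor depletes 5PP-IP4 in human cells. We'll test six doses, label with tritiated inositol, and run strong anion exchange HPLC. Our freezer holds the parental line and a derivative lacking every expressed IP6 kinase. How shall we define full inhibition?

Retention time is our RNA length, and like the albumin peak, ours can outlast its supposed source. If we demand zero counts, a perfect inhibitor may look partial. You couldn't deduce the proportions, so I'll tell you what is known, from just one line. Most of the resting peak can depend on these kinases, while an unidentified remnant appears to co-elute. And a separate, earlier IP5 peak rises when they're lost.

So locate both peaks with standards, 5PP-IP4 and I(2,3,4,5,6)P5, and integrate them separately, or the rise will conceal the fall. Label the knockout in parallel for five days, confirm that it lacks IP7 and IP8, and divide each peak by lipid counts. Over at least three experiments, let vehicle-treated parental cells define no inhibition, and the knockout's remnant define full inhibition.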